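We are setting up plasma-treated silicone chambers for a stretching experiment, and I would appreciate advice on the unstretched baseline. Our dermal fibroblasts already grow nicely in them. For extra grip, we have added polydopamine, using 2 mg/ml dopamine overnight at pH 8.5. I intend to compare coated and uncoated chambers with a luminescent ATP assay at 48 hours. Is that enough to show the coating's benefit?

Measure at 6, 24, 48 and 72 hours, and plan for the coated chambers to start higher and finish lower. On silicone that already supports cells, polydopamine alone improves attachment but slows division. The advantage lasts roughly 12 hours, so a single 48-hour reading would probably miss it and show only a deficit.

Seed sparsely, with separate chambers for each time and cell-free blanks for both surfaces. Divide each blank-corrected coated reading by its time-matched control to find the crossover. In parallel chambers, estimate cell number from DNA and calculate luminescence per cell. Expect similar values on both surfaces, meaning that fewer cells have accumulated. Confirm slower division with EdU, and assess grip separately by measuring cell retention.

Adding free polydopamine to the medium cannot clear the coating, because the slowdown depends on cells contacting the coated surface. If you need both grip and growth, try collagen grafted onto the polydopamine as its own group.

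Some laboratories report different outcomes, so run a small pilot to establish whether the gap appears and how large it is.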